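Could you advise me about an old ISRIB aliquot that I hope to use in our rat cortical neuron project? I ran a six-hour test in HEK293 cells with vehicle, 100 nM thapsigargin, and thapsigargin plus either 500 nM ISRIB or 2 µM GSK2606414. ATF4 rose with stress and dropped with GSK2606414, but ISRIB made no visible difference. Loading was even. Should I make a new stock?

Yes, make a new one. Persistent ATF4 can mislead in primary rat cortical neurons, where ISRIB at these doses may partly restore translation yet leave ATF4 high, while a PERK inhibitor suppresses it. Your test used HEK293 cells, in which working ISRIB should block ATF4 induction. The ordinary reading applies, and your aliquot or its dilution is suspect. The GSK2606414 lane already shows that your assay can detect suppression.

Check the dilution arithmetic and look for precipitate. Dissolve fresh ISRIB fully in DMSO, then compare old and new stocks at 500 nM in the same HEK293 assay, with matched solvent and the same controls. If only the new stock lowers ATF4, discard the old one. If neither does, examine the powder and your dosing procedure. You do not need a translation assay for this decision.

When you move on to neurons, measure protein synthesis as well as ATF4. Findings there are few and mixed, so you will need to see whether the two separate in your hands.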